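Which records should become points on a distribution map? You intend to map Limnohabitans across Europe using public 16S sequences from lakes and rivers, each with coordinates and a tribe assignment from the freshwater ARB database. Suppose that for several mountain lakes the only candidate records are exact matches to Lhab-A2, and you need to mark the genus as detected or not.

Problem: these points would rest on a label that spans a genus boundary. In one database version, Lhab-A2 includes the Limnohabitans lineage LimD and the Polaromonas relative GKS16. Exact matches could therefore map the wrong organism. Habitat won't decide it, because both can occur in mountain lakes.

Action: enter the records as Comamonadaceae, Lhab-A2. To seek a genus, pool them with the tribe's references and named Limnohabitans, Polaromonas, Rhodoferax and Curvibacter, then realign everything, for instance with MAFFT. Check one bootstrapped tree to see whether each falls with LimD (clones FukuN55 and PIB-25) or GKS16 (clones GKS16 and JEG.e1).

Is that certain to settle every lake? No. You can rely on the family-level entry. Placement is a workable way to go further, but its power on short amplicons isn't established, so for those records it is only worth trying. Plot Limnohabitans where a sequence's placement supports it, and give lakes with only weakly placed records an "undecided" symbol.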